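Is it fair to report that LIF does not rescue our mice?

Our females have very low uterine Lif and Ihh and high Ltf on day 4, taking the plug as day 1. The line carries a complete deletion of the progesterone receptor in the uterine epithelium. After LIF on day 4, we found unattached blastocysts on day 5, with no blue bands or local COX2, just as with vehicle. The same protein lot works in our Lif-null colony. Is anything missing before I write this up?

Most people would replace LIF on day 4, check attachment on day 5, and read a negative result as showing that LIF alone is insufficient. For your line, that reading is right.

It can mislead in gland-deficient mice whose progesterone signaling is weakened but still working. Their uteri may finish priming about a day late, with Ihh rising and Ltf falling, so LIF can succeed on day 5 after failing on day 4. Your day 4 transcripts resemble theirs.

However, your epithelium has no progesterone receptor. Catching up requires a working pathway, and another day of hormone exposure will not supply one. Neither later LIF nor prolonged progesterone treatment is likely to repay the animals and protein it would cost.

You have also covered the ordinary explanations, since embryos were present, the protein was active, and vehicle controls were collected alongside. Go ahead and report that day 4 LIF does not restore attachment without the epithelial receptor, stating the dose, route and collection time.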